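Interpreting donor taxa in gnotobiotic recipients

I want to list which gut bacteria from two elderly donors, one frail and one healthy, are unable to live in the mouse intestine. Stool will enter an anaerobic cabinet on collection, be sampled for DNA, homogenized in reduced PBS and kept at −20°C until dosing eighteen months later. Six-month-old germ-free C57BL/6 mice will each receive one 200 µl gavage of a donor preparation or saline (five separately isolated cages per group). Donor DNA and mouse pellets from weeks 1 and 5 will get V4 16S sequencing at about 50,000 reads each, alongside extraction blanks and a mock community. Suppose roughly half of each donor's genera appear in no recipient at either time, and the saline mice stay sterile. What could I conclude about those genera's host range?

Let's follow a strict anaerobe from the donor's stool. It reaches the cabinet alive, and we record its DNA. Reduced PBS protects it from oxygen, but then we freeze it without cryoprotectant. As ice grows, the cell is squeezed into concentrated brine, loses water and sees the pH fall as phosphate crystallizes. At −20°C some brine can remain liquid, so membrane and protein damage accumulates for eighteen months without repair. Then we thaw the cell and give it one chance to pass through a mouse's stomach.

Could that remove half the genera? Stool offers some protection, and a few survivors can populate an empty gut, so losses must be severe. But this storage could plausibly cut viability by orders of magnitude, sparing spores while eliminating sensitive or scarce organisms. Our anaerobe may well be dead before it meets a mouse, yet it remains on our donor list. All five cages receive the same damaged material, and the saline mice, blanks and mock community cannot reveal that.

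So we could conclude only that these genera were not detected after transfer of this stored preparation. Storage death probably explains many absences, and we cannot separate those from host restriction. To test host range, we should dose fresh stool, or freeze anaerobic aliquots in roughly 10–15% glycerol at −80°C, and check viability at dosing by culture with identification. Genera that go in alive and still fail to establish, ideally after repeated doses, become our candidates for poor colonizers of mice.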